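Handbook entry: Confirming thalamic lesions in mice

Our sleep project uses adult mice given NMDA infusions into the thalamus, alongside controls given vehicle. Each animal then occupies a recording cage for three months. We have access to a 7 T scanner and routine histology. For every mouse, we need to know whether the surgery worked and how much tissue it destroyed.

1. Take T2-weighted images one hour after infusion, when brightness should peak. Vehicle leaves almost none, so little signal suggests failure.
2. Record only success or failure, because the bright volume exaggerates final damage roughly fivefold.
3. Measure final damage on NeuN-stained sections. Cresyl violet also stains glia, so low-power tracing misses about half, and more after months.
4. Compare your first scans, including controls, with both stains before excluding any mice. This guidance rests on limited rat evidence, and results elsewhere are mixed.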